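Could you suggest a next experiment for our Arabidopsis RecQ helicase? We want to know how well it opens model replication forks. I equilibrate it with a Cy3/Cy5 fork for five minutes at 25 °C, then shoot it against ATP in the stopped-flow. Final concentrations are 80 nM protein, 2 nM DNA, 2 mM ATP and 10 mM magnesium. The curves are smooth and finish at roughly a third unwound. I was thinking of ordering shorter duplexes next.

The usual response is to assume poor processivity or reannealing and redesign the substrate, but that treats the plateau as independent of how the reaction began. Letting a helicase sit on DNA before it meets ATP can roughly halve the yield while still giving beautiful curves. Hold off on the new duplexes.

First, incubate your protein with ATP and magnesium for five minutes at 25 °C and shoot it against the fork. Run your present arrangement the same day, matching the timing and final concentrations. Check that little ATP is spent during the wait by multiplying basal kcat by the syringe enzyme concentration and the time.

Next, fit each curve with one exponential, or two if needed, and compare the summed amplitudes and the rates. Do this even if your protein is entirely monomeric, because monomers can benefit too. Any gain should vanish with an ATPase-dead mutant.

The evidence comes from a single yeast enzyme, so your plant protein may behave differently. If the two arrangements agree, turn to reannealing, inactivation and ATP depletion.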